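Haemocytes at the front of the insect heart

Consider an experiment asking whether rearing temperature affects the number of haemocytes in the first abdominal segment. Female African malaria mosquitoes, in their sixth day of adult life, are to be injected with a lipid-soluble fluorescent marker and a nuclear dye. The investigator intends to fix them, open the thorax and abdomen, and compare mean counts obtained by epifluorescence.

In CM-DiI-labelled Anopheles gambiae females, dissection can reduce this count while leaving enough cells to look normal. Two explanations compete: torn flight muscle may absorb dye and hide adjacent haemocytes, or cutting may detach them, with the former the more likely. Counting beforehand avoids both.

Remove the head, legs and wings, and count doubly stained cells of 9–18 µm through the dorsal cuticle at 200–400×. Some may remain unseen, so check visibility at each rearing temperature. The comparison should rest on counts from unopened animals in every group.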